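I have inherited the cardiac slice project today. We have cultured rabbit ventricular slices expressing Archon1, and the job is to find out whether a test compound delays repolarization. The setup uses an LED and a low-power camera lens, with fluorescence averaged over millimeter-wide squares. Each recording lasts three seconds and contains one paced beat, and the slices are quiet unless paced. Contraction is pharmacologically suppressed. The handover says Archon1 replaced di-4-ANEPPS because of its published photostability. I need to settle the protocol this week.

The reason for that switch needs checking. Archon1's reputation was earned in individual cells under intense red laser light, and it tells me little about an LED-lit square of muscle. With weak excitation, I could get a dim recording that loses several percent in three seconds, more than the dye might. A falling baseline would make repolarization look early and could hide the delay I am looking for. That expectation comes from limited brain slice evidence, so I need my own numbers for heart.

My priority is to record unpaced sweeps in every field, with the same light level and duration as the paced ones. I will collect them both before and after adding the compound, with spares for checking.

From the raw traces, I will calculate percentage loss as 100 × (F_start − F_end) / F_start. I will also write down resting brightness and absolute loss, since a small denominator alone can inflate a percentage.

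Next I will image unlabeled slices through both filter sets. My squares include everything that fluoresces, so fading background is a plausible cause, though I cannot assume it is the cause.

For the analysis, I will subtract the unpaced trace from the paced trace and divide by resting fluorescence. My fallback is to subtract an exponential fitted outside the beat. I would have to exclude the whole repolarization tail generously, especially with the compound present, or the fit would absorb part of the effect.

Then I will put an independent unpaced sweep through the identical correction. If it does not flatten, I cannot believe any late shoulder or undershoot that is no larger than what remains.

Finally, I will run a few dye-stained slices alongside and compare drift and beat amplitude as separate quantities. A strong response would not show that the baseline is steady.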